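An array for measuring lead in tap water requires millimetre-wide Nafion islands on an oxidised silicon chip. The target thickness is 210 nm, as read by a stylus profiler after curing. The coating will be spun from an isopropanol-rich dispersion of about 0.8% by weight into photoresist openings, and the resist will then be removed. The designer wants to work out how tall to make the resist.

A cured thickness records only the solids left by a much deeper liquid. Over an area A, liquid of depth H and solids volume fraction f contains a polymer volume AHf. Drying leaves thickness d = Hf, so H = d/f.

Nafion is denser than isopropanol, making 0.8% by weight about 0.3% by volume. Thus H is roughly 0.21 µm/0.003, or 70 µm.

In a simple drying picture, the level reaches the top of a wall of height R when the solids fraction is about d/R. For 2 µm resist, that is around 10%, when the thickened dispersion may persist as a sheet and later tear. For 20 µm, it is around 1%, when liquid can still flow and separate.

Therefore, start with 15–20 µm resist. Spin 5% Nafion, diluted with five parts isopropanol, at 750–1000 rpm for 3–10 seconds, oven-cure at 120 °C for 20 minutes, and lift off.

This model plausibly explains one laboratory's experience but establishes no minimum height. Verify stripping, island thickness and edge quality on a test chip.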